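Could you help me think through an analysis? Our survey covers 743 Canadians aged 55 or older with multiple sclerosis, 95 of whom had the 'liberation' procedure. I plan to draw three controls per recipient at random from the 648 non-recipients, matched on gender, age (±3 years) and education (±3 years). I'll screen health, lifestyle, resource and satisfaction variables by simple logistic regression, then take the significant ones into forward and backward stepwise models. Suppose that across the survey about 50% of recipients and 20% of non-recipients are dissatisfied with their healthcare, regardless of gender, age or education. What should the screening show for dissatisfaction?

I'll start with the arithmetic. Among 95 recipients I expect about 48 dissatisfied people, and among 285 controls about 57. The odds are 1 against 0.25, giving an odds ratio of 4.

If I ended up with the wrong answer despite a well-balanced matching table, where would it have happened? One candidate is using ordinary logistic regression on matched data, which can pull an odds ratio towards 1. That requires the matching variables to be associated with dissatisfaction, so that matching makes controls resemble recipients in that respect. Here the rates hold regardless of gender, age and education, so the selected controls should still be about 20% dissatisfied. Conditional regression should give much the same result, although I would use it for the wider screen, where other variables may well depend on age or gender.

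Another candidate is the draw itself, since good balance would not reveal an unusually dissatisfied set of controls. But their rate would have to approach 40% to lose significance, and random selection should move it by only about two percentage points. Running short of matches for a few recipients would cost a little precision without shifting the expected rates.

The last possibility is a correct number read wrongly. Dissatisfaction is recorded after the procedure, so it could have prompted people to seek treatment or followed from their experience of it. That limits the causal interpretation but leaves the association intact.

I therefore expect the screening to show a strong positive association, with an odds ratio near 4, a rough 95% confidence interval of 2.4 to 6.6, and p well below 0.001. Coding the variable as satisfaction would give about 0.25. It should comfortably qualify for the stepwise models, where its retention will depend on overlap with the other predictors.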